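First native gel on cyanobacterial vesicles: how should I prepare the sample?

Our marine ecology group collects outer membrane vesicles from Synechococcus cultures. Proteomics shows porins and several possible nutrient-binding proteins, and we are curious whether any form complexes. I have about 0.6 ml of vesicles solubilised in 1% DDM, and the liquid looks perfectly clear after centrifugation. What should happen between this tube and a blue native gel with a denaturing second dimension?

Try an ultrafiltration wash before the dye goes in. A clear extract still contains the dissolved vesicle lipid, which is thought to spread proteins along the native lane. You recognise partners by spots stacked vertically in the second gel, so that spreading can conceal them. Neither a further spin nor desalting is likely to cure it.

Do everything in the cold, and regard the dilution and speed as adjustable.

1. Hold back a third of the extract as your unwashed control.
2. Take two regenerated cellulose filters rated at 100 kDa. DDM micelles are around 70 kDa and build up over smaller pores.
3. For each filter, combine 200 µl of extract with 1.8 ml of native sample buffer containing 0.5% DDM.
4. Spin in short bursts at around 3,000 × g, mixing gently in between, until 200 µl remains. Keep the flow-through.
5. Put one portion through a second round with 0.1% DDM buffer.
6. Measure protein again and match the loads across all three samples.
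7. Right before loading, add Coomassie G-250 at a quarter of the nominal detergent level. A 20 µl sample at 0.5% DDM takes 0.5 µl of 5% stock.

The benefit has only been judged by eye in a single Bacteroidetes species, and the lipid explanation is unproven, so let your own gels decide. Use the fewest washes that give compact spots, including none if the control looks good. Test the flow-through for your smaller binding proteins, and suspect dissociation if new, lighter assemblies appear. Masses read from soluble markers will be approximate.

If streaks persist or a complex is scarce, scale up to a detergent-containing glycerol gradient. Layer 3 ml over 9 ml of equal 33%, 40%, 60% and 70% (w/v) steps. Spin at 40,000 rpm in an SW40 Ti for about 46 hours at 8 °C, collect 0.5 ml fractions, and run those with the most target.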